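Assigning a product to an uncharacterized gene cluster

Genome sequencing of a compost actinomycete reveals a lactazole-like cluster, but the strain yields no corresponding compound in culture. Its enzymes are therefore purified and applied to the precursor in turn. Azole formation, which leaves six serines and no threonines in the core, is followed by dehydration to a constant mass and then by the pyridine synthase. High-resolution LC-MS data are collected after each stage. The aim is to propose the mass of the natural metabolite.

The strongest product peak may reflect the order of addition, so it cannot simply be reported as the metabolite. When dehydration finishes without the macrocyclase, normally spared serines can react too. Here, predict six water losses, or 108.07 Da, and check this against the linear intermediate, allowing 20.026 Da for each azole. Deduct the leader amide and another 18.011 Da to obtain the neutral macrocycle mass.

Next, run two more schedules. In one, add dehydratase and synthase together after the azoles have formed. In the other, include everything from the beginning. With lactazole, late synthase gives mainly a product one water lighter than native, joint addition gives one a water heavier, and the complete mixture gives the natural compound.

For each reaction, extract the predicted ion and its neighbors up to two waters away, spaced by 9.005 at 2+. Map the differences by MS/MS.

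The complete mixture offers the best candidate, but keep the assignment provisional until authentic material is available. This pattern comes from one pathway, and some thiopeptides naturally form their azoles first.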